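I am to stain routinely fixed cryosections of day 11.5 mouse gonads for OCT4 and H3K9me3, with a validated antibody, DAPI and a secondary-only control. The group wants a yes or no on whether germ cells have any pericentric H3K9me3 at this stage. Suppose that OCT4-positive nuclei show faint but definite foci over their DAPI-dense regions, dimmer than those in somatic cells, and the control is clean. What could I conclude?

Weak staining in one cell type beside strong staining in another makes me pause, because preparation can conceal a target selectively. These very cells can falsely seem to lose H3K9me3, possibly through altered epitope availability. To claim a loss or measure a decrease, I would need 30 minutes of post-fixation at 37 °C and confirmation in spreads.

But that artefact misleads by taking signal away, and my answer would rest on signal that I can see. It may well be dimming these foci, yet correcting it could only strengthen a yes.

I'll run the ordinary protocol and, given that result, report that germ cells have pericentric H3K9me3 at day 11.5, without putting a figure on how much.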